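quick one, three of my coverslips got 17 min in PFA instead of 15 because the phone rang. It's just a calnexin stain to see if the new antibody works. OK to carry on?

Yes, carry on. Two extra minutes in PFA won't make a meaningful difference, as 10 to 20 minutes in 4% at room temperature is routine for cultured cells. Treat those three like the rest and jot the time in your notebook.

A few other things matter more when testing the antibody:

- Permeabilise with 0.1% Triton X-100 for 5 to 10 minutes, then block for 30 minutes in 3% BSA, unless the datasheet says otherwise.
- Try the suggested dilution and one either side, or 1:100, 1:300 and 1:1,000 if none is given.
- Leave the primary off one coverslip and image it at the same settings to see your background.

Good calnexin staining shows a nuclear rim and a lacy network through the cytoplasm, clearest at the thin edges of the cell. If it's weak or diffuse at every dilution, try fresh coverslips fixed in methanol at minus 20°C for five minutes before giving up on the antibody, since some epitopes show up better that way.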